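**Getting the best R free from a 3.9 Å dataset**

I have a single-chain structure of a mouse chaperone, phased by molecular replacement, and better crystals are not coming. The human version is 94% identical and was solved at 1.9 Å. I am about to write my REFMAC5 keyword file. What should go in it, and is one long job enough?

**Best answer:** Start with MAKE HYDROGEN NO. People leave riding hydrogens on because they cost no parameters, but at this resolution REFMAC5 usually pays with roughly half a point of R free. Stay with WEIGHT AUTO, since hand-picked weights seldom beat it.

Use two jobs. First, pull the model towards the human structure with ProSMART restraints for 40 cycles (external weight scale 10, GMWT 0.02, DMAX 4.2). Next, let it relax for 20 cycles with those removed and jelly-body sigma at 0.01. This sequence generally beats combining them.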